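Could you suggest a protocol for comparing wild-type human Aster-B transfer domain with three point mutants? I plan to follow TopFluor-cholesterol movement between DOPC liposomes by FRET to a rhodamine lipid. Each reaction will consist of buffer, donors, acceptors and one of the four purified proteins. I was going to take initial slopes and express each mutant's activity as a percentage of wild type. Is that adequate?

Yes, initial slopes suit this comparison. They become misleading when an Aster domain is premixed with excess steroid inhibitor, because transfer then stalls before speeding up and the early slope overstates sustained inhibition. That is why inhibitor experiments give the steroid two minutes with the liposomes before the protein goes in. Your reactions contain no inhibitor, so that lag cannot arise.

1. Measure the concentrations of all four proteins by the same method and bring them into the same buffer. This deserves the most care, since a concentration error will look like a change in activity.
2. Prepare donors containing 0.5% TopFluor-cholesterol and 0.5% rhodamine lipid. Combine them with acceptors at 8 µM lipid each, using the same batches for every variant.
3. Record the sensitized rhodamine emission before adding protein, and hold the temperature constant between runs.
4. Add protein to 125 nM and mix in the same way each time. Give a protein-free control an equal volume of storage buffer.
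5. Collect a point every ten seconds for at least ten minutes. Run replicates, and include wild type in every session so that each mutant has a reference from the same day.
6. Divide each record by its value before the addition. The signal will fall as sterol leaves the donors.
7. Look over the curve and fit its early, approximately straight portion, before it bends toward the plateau. Subtract the protein-free slope to obtain the rate v.
8. Calculate relative activity as 100 × v(mutant)/v(wild type), and give the spread among replicates.

Go ahead with the analysis you proposed, and report the corrected initial rates as percentages of wild type.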